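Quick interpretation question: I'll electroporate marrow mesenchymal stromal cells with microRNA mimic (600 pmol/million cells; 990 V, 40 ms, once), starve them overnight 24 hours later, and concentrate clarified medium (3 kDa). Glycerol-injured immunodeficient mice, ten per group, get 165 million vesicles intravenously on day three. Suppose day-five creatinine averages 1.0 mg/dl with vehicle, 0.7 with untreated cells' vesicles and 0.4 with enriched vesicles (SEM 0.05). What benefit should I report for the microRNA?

Let's put the three means on the board. Going from 1.0 to 0.7 is what ordinary vesicles do, and going from 0.7 to 0.4 is what enrichment adds. That second step also includes electroporation, so we should ask whether the pulse could explain it.

It would have to double the vesicles' benefit at the same particle dose. We're giving one modest pulse to cells, whose membranes reseal within minutes, and collection starts a day later in fresh medium. The harvested vesicles never experience the field, and early debris is discarded. Some lingering change in cargo is possible, but a doubling of benefit is unlikely.

Could free mimic come along? A 3 kDa membrane retains a roughly 14 kDa duplex, but the medium change removes most of it first. If a dose comes from roughly 100,000 cells and 1% of the input carries over, we inject about 0.6 pmol, or 8 ng. Naked RNA generally needs micrograms or more to act systemically in a mouse, so that is an unlikely explanation too.

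We'd report an additional creatinine reduction of 0.3 mg/dl from microRNA enrichment, about 43% below untreated cells' vesicles. The standard error of that difference is about 0.07, giving a 95% interval of roughly 0.15 to 0.45 mg/dl. The full 0.6 against vehicle belongs to the enriched preparation as a whole. We should name the comparator explicitly, and add a scrambled-mimic arm if we want to claim sequence specificity.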